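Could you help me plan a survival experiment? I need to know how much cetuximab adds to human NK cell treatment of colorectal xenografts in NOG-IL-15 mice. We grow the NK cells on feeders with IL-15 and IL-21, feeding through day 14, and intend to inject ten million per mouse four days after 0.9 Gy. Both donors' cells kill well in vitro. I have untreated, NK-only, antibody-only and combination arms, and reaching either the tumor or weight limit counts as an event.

NK cells harvested directly from cytokines are activated enough to cause sharp weight loss in these hosts within two days, depending on the donor. Your survival curves could therefore confuse toxicity with treatment failure.

Wash the cultures on day 12 and reseed at one million per mL in RPMI with 10% serum, adding no cytokines before injection on day 14. Washing only at harvest leaves them activated. Antibody-dependent killing appears to survive this rest, but evidence is sparse. First confirm stable weights, negligible plasma human IFN-γ and engraftment with each donor, then run your four arms.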